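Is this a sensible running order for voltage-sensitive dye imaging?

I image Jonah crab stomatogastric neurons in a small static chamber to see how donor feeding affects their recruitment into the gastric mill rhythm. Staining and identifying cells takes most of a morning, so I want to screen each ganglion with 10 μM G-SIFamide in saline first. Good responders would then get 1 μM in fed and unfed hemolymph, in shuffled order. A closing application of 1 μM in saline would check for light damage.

Your screen would use up the response you want to image. Either 10 μM G-SIFamide in saline or 1 μM in hemolymph leaves the gastric mill circuit desensitized for hours, however you record it. Both hemolymph movies would probably show little gastric rhythm, whichever came first.

The closing check would miss this. At 1 μM in saline, the peptide seldom starts that rhythm even in fresh tissue, and its pyloric effect persists after desensitization.

Move the 10 μM benchmark to separate preparations. Draw lots to give each stained ganglion one donor type, image 15 minutes in hemolymph alone, and then image 15 minutes in that hemolymph with 1 μM peptide. Leave anything later out of the comparison.

Include the inferior cardiac neuron in your field or record its nerve. Its bursts of at least one second, with pyloric interruptions and coordinated gastric activity, identify the rhythm. The dorsal gastric cell can burst without the rhythm and need not alternate with the lateral gastric cell. Compare rhythmic fractions between groups, counting each ganglion once regardless of how many cells you imaged.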